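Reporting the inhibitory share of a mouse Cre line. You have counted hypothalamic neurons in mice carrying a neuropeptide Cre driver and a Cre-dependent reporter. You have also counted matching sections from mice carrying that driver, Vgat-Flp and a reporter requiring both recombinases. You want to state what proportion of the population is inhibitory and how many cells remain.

Do not divide or subtract these counts yet. The second reporter may label cells that the first misses, inflating the proportion and shrinking the remainder. A smaller count does not establish a subset, and the error must be checked for each line. Instead, detect Vgat RNA in sections from the Cre reporter mice. For each animal, divide the number of cells positive for both Vgat and reporter by all reporter-positive cells. Until then, report the two counts separately, each with its genotype, spread and sample size.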